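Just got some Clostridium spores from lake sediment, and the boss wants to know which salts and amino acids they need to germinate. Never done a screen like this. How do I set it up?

I'd screen in 96-well plates, following the fall in OD600 as spores germinate, starting with pools of compounds and then splitting the pools that work. Clostridia often need combinations, so testing only single compounds can miss the answer.

Start with a pure isolate, and get it identified before growing much, because lake sediment can contain C. botulinum and other pathogens. Agree containment with your safety officer, handle unknowns at BSL-2 at least, and pause for their advice if it falls in a toxigenic group. Wash the spores in cold water, using a density gradient if needed, until about 95% are phase bright and free of debris.

First establish a positive control in rich medium, such as reinforced clostridial medium. Compare unheated spores with ones heated for 10 minutes at 60, 70 or 80°C, since environmental isolates differ in what they need and tolerate. Use the best treatment throughout.

For the screen, use 200 µL per well in triplicate, with spores at OD 0.5 in 25 mM Tris, pH 7.5, which avoids adding sodium or potassium. Test pools of four or five L-amino acids at about 10 mM each (less for poorly soluble ones), plus a complete mix. Run each with and without a supplement of 50 mM NaCl, 50 mM KCl, 25 mM bicarbonate and 10 mM L-lactate, and test the supplement alone. Check every mix's pH. Include spores in buffer, your positive control and blanks without spores.

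Read every two minutes for two hours at 30°C, and again the next day, anaerobically if possible. A fall of 30 to 60% suggests a good hit, but confirm that spores have turned phase dark, because settling can fool you. Then omit one component at a time to find what's required, and titrate those that matter.

If only rich medium works, try calcium, magnesium, phosphate, glucose or taurocholate, and vary the pH and temperature. Confirm the final recipe on an independent spore batch.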